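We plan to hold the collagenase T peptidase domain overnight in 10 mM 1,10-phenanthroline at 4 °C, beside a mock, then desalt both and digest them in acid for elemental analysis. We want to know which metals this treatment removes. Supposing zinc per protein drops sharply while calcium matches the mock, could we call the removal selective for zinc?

Your first step is also the first step of a rescue experiment, where the way a component is taken out can prevent function from returning. That misleads people whenever their conclusion rests on recovery.

With this domain, overnight phenanthroline can cost about half the activity, which neither zinc, calcium nor both will restore, possibly because the site is distorted. EDTA also leaves some activity, but allows a few-fold rescue with both metals. Labs disagree on this, so check recovery if you ever need working enzyme afterwards.

Your protein, however, goes into acid, and you are counting the metal it carried. An empty site counts as empty whether or not it could work again. Run the analysis as planned. That result would show that, under your conditions, phenanthroline removes zinc and spares calcium.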